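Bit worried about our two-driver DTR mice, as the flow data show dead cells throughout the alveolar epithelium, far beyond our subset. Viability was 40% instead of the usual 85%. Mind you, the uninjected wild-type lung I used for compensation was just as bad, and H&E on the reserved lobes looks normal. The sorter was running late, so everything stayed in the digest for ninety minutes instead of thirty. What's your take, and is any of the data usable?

This looks like over-digestion. Your uninjected wild-type lung died just as badly, and the undigested lobes look normal, so nothing here points to off-target ablation.

I wouldn't use this run for subset frequencies, ablation efficiency or expression profiling. Long digests kill cell types unevenly, induce stress genes and can strip surface markers, so even the live gate is biased. It will do for roughing out gates and checking that the reporter is detectable.

The reserved lobes may rescue the experiment. Count your subset by reporter or marker against unablated controls, alongside pro-SPC and RAGE for the surrounding epithelium. Cleaved caspase-3 or TUNEL will help if you harvested within a few days of DT.

Next time, stop the digest at thirty minutes whatever the sorter is doing. Wash in cold buffer with 2% serum, filter, and hold the cells on ice, adding the viability dye shortly before sorting if you use DAPI. Keep DNase I in the digest at about 0.1 mg/ml to limit clumping.

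Run one wild-type lung that way before using more experimental mice. If it doesn't return to about 85%, check the enzyme lot, red cell lysis time and how hard you are triturating.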